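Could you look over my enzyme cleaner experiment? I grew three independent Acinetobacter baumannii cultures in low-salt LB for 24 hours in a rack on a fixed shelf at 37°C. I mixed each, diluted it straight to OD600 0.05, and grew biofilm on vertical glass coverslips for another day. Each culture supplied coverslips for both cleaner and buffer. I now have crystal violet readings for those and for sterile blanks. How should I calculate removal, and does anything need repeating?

The usual approach is to match the inocula by OD and express treated signal as a fraction of the control. Its weakness is that OD says nothing about starter history. Shaken A. baumannii starters give much less biofilm on glass at 24 hours, which leaves less room to see removal and confounds comparisons with static ones.

Your cultures, however, all stood on a fixed shelf and went directly into the assay. That problem is absent, so use the ordinary calculation.

1. Subtract the mean sterile blank from every reading.
2. Within each culture, average the cleaner coverslips and the buffer coverslips separately.
3. Calculate percent removal as 100 × (1 − cleaner mean/buffer mean).
4. Report the three values with their mean and spread, treating the culture as the replicate.

As always, confirm that the controls are clearly above background and within the reader's linear range. Nothing you describe calls for a repeat. Include the starter conditions in your methods, and describe the outcome as loss of stained biomass, since crystal violet does not measure killing.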